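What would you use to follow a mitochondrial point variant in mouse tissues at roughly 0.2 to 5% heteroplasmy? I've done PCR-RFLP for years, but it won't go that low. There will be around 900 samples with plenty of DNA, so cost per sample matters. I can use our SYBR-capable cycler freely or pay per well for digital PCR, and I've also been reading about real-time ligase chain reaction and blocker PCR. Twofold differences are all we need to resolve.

I'd use allele-specific (ARMS) qPCR on your SYBR cycler, with digital PCR only for validation. It needs just ordinary primers, usually reaches 0.1 to 0.2%, and a twofold difference is a whole cycle.

1. Design two or three primers ending on the variant base, each with a deliberate mismatch at the second or third base from the 3′ end. Aim for 80 to 150 bp, add a nearby total mtDNA assay, and check both against mouse nuclear mitochondrial insertions.
2. Start with 1 to 5 ng of DNA and 200 to 300 nM primers in 10 µl, using hot-start Taq without proofreading and a 58 to 66°C annealing gradient.
3. Choose conditions where pure wild type crosses at least two, preferably three, cycles after the 0.2% standard.
4. Run both assays in duplicate, with 0, 0.2, 0.5, 1.5 and 5% standards on each plate, and read heteroplasmy from the Cq difference. Dilute tissues to similar total mtDNA Cq values, since copy number varies widely.
5. Confirm the standards and about 20 samples by digital PCR.

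Budget for roughly 50 plates of 96 wells. If wild-type background is too high, try the opposite strand, then add a wild-type blocker. LCR needs four probes and more optimisation for little gain here, so my last resort would be digital PCR for just the lowest samples.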